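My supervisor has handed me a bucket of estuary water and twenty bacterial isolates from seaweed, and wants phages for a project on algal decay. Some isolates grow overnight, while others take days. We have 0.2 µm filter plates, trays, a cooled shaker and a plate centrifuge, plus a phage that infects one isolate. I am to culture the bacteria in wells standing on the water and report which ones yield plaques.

My biggest decision is how to close the wells. Standing on water looks like protection against drying, but loosely covered wells can still lose liquid. That lowers broth yields and can leave agar with no recoverable phage. I will seal them all. Phages get in without evaporative pull, and reduced air supply need not stop enrichment.

1. I will take off the underdrain so that the membranes touch the sample.
2. I will give each isolate broth and 0.5% agar wells, using a suitable saline medium with 1 mM CaCl2, since agar helps some phages but not others. Fast growers start near 10^5 CFU/mL, and slow ones get a heavier inoculum.
3. I will work adhesive PCR film firmly onto every rim, sparing the membranes any pressure. There must be no vents. Breathable film could let wells evaporate or drain, so I would have to validate it first.
4. I will set the plate on the water in a lidded tray and run Parafilm around the joint.
5. I will incubate for 68 hours at 20 °C and 100 rpm, adjusting if my hosts need it.
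6. I will mix 100 µL of phage buffer into each agar well and move all enrichments to a new filter plate with its underdrain attached. After spinning into a collection plate at 2,000 × g for 10 minutes, I will assay for plaques.

Before the real screen, I need a rehearsal with our known phage at 10^6 PFU/mL in the reservoir. Recovery is well titre divided by reservoir titre. I want about one in host-free wells and much more with its host. I will also record volumes at both ends, because shrinkage means the seal needs fixing.

How widely the sealing benefit holds is uncertain, and its mechanism is unsettled. Poor growth under film, or skipping the shaker, would call for another spiked run.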